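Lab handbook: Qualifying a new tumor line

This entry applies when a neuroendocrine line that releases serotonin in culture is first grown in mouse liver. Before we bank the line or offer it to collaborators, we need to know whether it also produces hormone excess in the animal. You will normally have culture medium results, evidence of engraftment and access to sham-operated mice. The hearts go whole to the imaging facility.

Never fail a line on urinary 5-HIAA alone. This clinical marker can remain close to baseline in mice whose right heart valves are already remodeling, so measure serotonin itself as well. The supporting evidence is narrow and other labs' experience is mixed, which is why you must compare both analytes for every new line.

1. **Start with about ten implanted mice and ten concurrent shams.** Deaths, failed collections and imaging artifacts can cost you roughly a third.
2. **Set up the assay with pilot sham urine.** Serotonin is present only in traces, even with tumors, so establish the dilution and quantification limit early.
3. **House mice singly in metabolic cages for their last 24 hours, and freeze the urine promptly.** Urine sampling leaves the heart untouched. Cardiac puncture can damage it, and peripheral blood may miss the excess, probably because of clearance in the lungs.
4. **Thaw, spin at 2,000 × g for ten minutes at 4°C, and adjust to pH 2–3.** This removes debris and helps stabilize serotonin.
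5. **Quantify unconjugated serotonin.** This is the essential step, because it can reveal secretion that the metabolite misses. Use C18 HPLC with electrochemical detection and 50–5,000 nM standards. LC-MS/MS with deuterated serotonin is a reasonable alternative.
6. **Assay creatinine and 5-HIAA in the same collection.** Creatinine corrects for dilution, and paired results allow a fair comparison of the markers.
7. **Compute ln[serotonin (nmol/L) ÷ creatinine (mmol/L)], and treat 5-HIAA likewise.** Differences from shams then correspond to fold changes.
8. **Graph both against tricuspid and pulmonary volumes, and check that the left valves are spared.** This tests for the expected disease pattern, although a correlation across pooled groups does not prove a dose response.
9. **Base any pass threshold on our own controls, and validate it in a second cohort.** No universal cutoff exists. Include nonsecreting tumors where possible, since tumor burden itself might affect the readout.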